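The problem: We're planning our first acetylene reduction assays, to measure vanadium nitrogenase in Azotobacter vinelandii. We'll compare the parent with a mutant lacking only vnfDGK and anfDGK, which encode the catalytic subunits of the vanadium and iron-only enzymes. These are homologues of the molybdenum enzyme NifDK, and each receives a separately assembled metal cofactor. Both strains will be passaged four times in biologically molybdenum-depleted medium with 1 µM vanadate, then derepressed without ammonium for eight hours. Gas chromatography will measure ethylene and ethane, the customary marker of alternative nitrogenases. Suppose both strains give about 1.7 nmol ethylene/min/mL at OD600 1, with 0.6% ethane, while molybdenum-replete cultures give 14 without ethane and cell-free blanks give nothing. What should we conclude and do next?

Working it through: The mutant has no catalytic subunits for either alternative enzyme, so its ethane cannot come from them. Empty blanks exclude contaminated acetylene and chemistry in the medium. NifDK is the remaining plausible catalyst.

Residual molybdenum, perhaps introduced with the vanadate, could support ordinary NifDK at 12% of the replete rate. That explains ethylene but does poorly with ethane. The depleted cultures make about 0.01 nmol ethane/min/mL, and the same proportion in replete cultures would be eight times as much, yet none appears. Detection limits therefore cannot explain the difference. Altered electron supply might change the products of ordinary NifDK, but a changed active site is a more direct explanation.

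The deletion leaves a route to exactly that. It removes the proteins that receive the alternative cofactors while retaining the machinery that builds them, including VnfEN. Molybdenum starvation induces that machinery, vanadate supplies it, and any NifDK produced is short of its own cofactor. Being homologous, NifDK could accept the iron-vanadium cofactor. Such a hybrid would be expected to reduce acetylene slowly and release some ethane. Insertion of an iron-only cofactor is also possible, though less likely with vanadium present. The intended negative control may thus contain a vanadium-dependent activity of its own.

Equal rates do not prove that the parent lacks active VnfDGK, because deleting the normal recipient could divert cofactor into NifDK. Subtracting mutant from parent is consequently unsafe. As a matter of background knowledge, true vanadium nitrogenase usually gives a few percent ethane, so the parent's 0.6% fits either a hybrid or a mixture of enzymes.

The firm conclusion is that these data do not demonstrate VnfDGK activity, and that ethane is not specific for it here. NifDK carrying the vanadium cofactor is the likeliest explanation in the mutant, but remains unproven. The next step is to delete nifDK in both backgrounds and repeat the assay with and without vanadate, alongside the original strains. Vanadate-dependent ethane in the original mutant, abolished by removing nifDK, would support the hybrid. Vanadate-dependent activity surviving in the parent lacking nifDK would identify genuine vanadium nitrogenase.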